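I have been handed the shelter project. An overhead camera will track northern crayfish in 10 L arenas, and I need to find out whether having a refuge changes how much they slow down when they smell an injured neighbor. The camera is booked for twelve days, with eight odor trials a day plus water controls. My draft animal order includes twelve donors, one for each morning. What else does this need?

Actually, it needs fewer animals. Daily donors would entangle donor with date, and wound rinse stays active for about a month frozen. I'll chill and kill three donors of both sexes together, flush each one's cut surfaces with 100 mL of water, filter, pool, and immediately freeze 20 mL portions at −20°C. Each morning I'll thaw one, dilute it tenfold, and give 20 mL per arena within 3.5 hours. That takes a quarter of the donors. Other labs report mixed results with freezing, so I'll check my batch against water throughout.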